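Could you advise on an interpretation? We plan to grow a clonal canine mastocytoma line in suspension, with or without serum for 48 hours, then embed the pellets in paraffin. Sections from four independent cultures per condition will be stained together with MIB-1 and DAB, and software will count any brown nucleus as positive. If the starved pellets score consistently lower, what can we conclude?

You could conclude that starvation lowers the fraction of your cells expressing Ki-67.

Your rule does accept everything bearing one label, which misleads when other populations pick up that label and are credited to the target. In mast cell tumour biopsies, granulocytes often take on weak, nonspecific brown and inflate the score, which is why counting strong nuclei per mm² is preferred there.

But that error needs a second population, and a clonal culture supplies neither infiltrating granulocytes nor stroma. Every nucleus belongs to the line you are asking about. Keep your single threshold, include the usual staining controls, and divide brown nuclei by all nuclei, pale positives included. Compare the percentages with each culture as one replicate.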